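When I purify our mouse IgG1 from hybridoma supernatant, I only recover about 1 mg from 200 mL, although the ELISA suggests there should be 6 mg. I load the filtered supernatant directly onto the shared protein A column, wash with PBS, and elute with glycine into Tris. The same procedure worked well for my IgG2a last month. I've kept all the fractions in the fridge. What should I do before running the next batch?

Your antibody is probably in the flow-through, because mouse IgG1 binds protein A much more weakly than IgG2a at neutral pH and physiological salt. Run the starting supernatant, flow-through, wash and eluate in your ELISA and total the amounts.

If it's in the flow-through or wash, pool them and load onto protein G, eluting with 0.1 M glycine, pH 2.7, into Tris. To stay with protein A, mix the sample with an equal volume of 1.5 M glycine, 3 M NaCl, pH 8.9. Equilibrate and wash with that buffer too, since PBS can strip IgG1. Use whichever works for the next batch.

If the fractions hold little, recheck the starting titer against an IgG1 standard, as a mismatched subclass can inflate it.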